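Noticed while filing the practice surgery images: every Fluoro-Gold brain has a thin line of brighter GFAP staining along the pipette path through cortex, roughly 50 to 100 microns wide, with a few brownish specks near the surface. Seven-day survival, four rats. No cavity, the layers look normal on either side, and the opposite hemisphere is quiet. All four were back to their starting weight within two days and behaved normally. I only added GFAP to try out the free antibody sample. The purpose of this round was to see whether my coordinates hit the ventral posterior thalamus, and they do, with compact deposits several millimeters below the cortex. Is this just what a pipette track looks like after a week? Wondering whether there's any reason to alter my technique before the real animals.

Yes, that is what a pipette track looks like after a week. Astrocytes upregulate GFAP along any penetration, and the response is near its peak around then. A 50 to 100 micron line with intact layers and no cavity indicates a clean pass. The brown specks are most likely blood breakdown products from tiny surface vessels.

I wouldn't alter anything. Your deposits are compact and on target and the rats recovered well, so use the same coordinates, pipette size and injection settings for the real animals.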